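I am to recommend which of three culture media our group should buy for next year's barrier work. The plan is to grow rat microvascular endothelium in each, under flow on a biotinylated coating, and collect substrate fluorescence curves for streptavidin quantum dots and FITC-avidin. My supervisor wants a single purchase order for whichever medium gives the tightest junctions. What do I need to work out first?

My order depends on which curve I let stand for tightness. I am tempted by the dots, since a big particle ought to need a big gap. But resting monolayers of this kind give dot values around four times those for avidin, and I could end up rejecting a perfectly good medium.

Could I just divide by four? No, the ratio can move. Brief peroxide exposure strips the glycocalyx and lifts the dot reading severalfold with no significant change in avidin. Nor can I assume the dots reach the coating. They might pass through cells, or merely sit on or in them.

So I'll perfuse avidin alone at 0.09 µM and image during short flushes every 2 minutes for 20 minutes. Permeability is the slope over luminal intensity, times channel volume over wall area. Adding 10 nM platelet-activating factor afterward will show me what real border leak looks like. That is a practical basis for choosing, even if other assays might do as well.

The dots get their own column, headed apparent permeability. I'll order the medium with the lowest resting avidin permeability and the least border deposition.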